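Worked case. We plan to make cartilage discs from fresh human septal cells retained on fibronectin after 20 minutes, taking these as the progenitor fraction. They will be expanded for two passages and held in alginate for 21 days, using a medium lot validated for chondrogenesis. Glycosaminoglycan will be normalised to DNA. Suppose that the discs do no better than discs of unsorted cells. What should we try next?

Most people would blame the medium, but this lot is already known to support cartilage formation. The weaker link is that a fraction has been named for the cells we want, although it was collected by a behaviour that other cells share. The more widespread that behaviour, the less the step can enrich. Keeping half a population can at best double the frequency of a rare member.

About half of freshly digested septal cells can bind fibronectin in 20 minutes, compared with roughly a tenth of articular cells. If progenitors begin near 1%, our fraction would contain about 2% at most. The two sets of discs would then hold much the same cells, and a tie would say little about what progenitors can do. Indeed, this bulk fraction has shown no advantage over unsorted cells in growth or matrix, although a modest one could have been missed. Stem cell markers cannot resolve the question, since they rise in culture regardless of selection.

The next step is to examine the separation, particularly as results from other laboratories are mixed. For several donors, subtract the cells in the supernatant and washes from the input, and check by microscopy, because handling losses inflate the estimate. Grow attached, unattached and unsorted cells to the same passage. Alongside matrix, measure collagens I and II and differentiation to bone, fat and cartilage, as both collagen expression and the potential of unattached cells are disputed. If the attached cells still offer nothing extra, make the discs from unsorted digest.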